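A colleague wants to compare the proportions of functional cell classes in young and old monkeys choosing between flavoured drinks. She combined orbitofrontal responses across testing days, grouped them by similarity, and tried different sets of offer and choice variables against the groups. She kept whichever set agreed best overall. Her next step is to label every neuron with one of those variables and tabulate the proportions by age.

Review: The proportions depend on having a complete class list, and best overall agreement tends to give too few classes. Related value signals and day-to-day preference shifts probably fuse clusters, so neurons from omitted classes would inflate the others.

Before tabulating, she should determine the class count through regression, requiring each added variable to explain another 5% of responses. At that count, she should select the subset maximising adjusted mutual information between clusters and nearest-variable labels. Because the undercount's size is uncertain, she should also simulate each age group and check recovery.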